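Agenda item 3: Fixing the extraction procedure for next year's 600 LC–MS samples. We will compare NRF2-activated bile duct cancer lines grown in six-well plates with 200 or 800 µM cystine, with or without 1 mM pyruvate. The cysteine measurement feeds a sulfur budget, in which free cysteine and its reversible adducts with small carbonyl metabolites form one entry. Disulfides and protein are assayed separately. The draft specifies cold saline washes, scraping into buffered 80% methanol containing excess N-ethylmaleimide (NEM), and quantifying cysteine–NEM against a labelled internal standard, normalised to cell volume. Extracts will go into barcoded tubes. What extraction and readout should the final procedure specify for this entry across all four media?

A well containing about a million cells holds roughly 2 µl of cell water. Even at several millimolar, cysteine contributes only around 10 nmol, and glutathione adds a few tens more. Half a millilitre of extractant with NEM at a typical 10 mM supplies 5 µmol, about a hundredfold excess. High cystine and NRF2 activation will therefore not exhaust the reagent.

Pyruvate and other carbonyls bind cysteine as hemithioacetals and thiazolidines, and the bound share may differ considerably among the four media. Extraction dilutes those carbonyls a few hundredfold, while NEM irreversibly removes free thiol. Both effects pull the equilibria towards release and capture as cysteine–NEM. This would inflate a measurement of free cysteine alone, but the budget entry deliberately includes the reversible adducts, so their conversion is wanted. Adding separate adduct measurements from an underivatised extract would count some sulfur twice.

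The remaining question is rate. Hemithioacetals release cysteine rapidly, whereas thiazolidine rings open more slowly. However, NEM remains in the extract through handling, so capture continues well after scraping. The pyruvate adduct, being ketone-derived, is among the more labile rings. Unusually stable products could escape, but nothing stated suggests that they form a substantial part of this reversible pool.

Medium carryover is mainly cystine, which the washes remove and NEM does not reduce. Rapid alkylation also limits oxidation and disulfide exchange, while methanol precipitates protein, keeping those entries separate. The labelled standard corrects for differing ion suppression, and cell volume accounts for differences in growth and size.

The procedure should stand as drafted for all four media: cold saline washes, buffered 80% methanol with excess NEM, and cysteine–NEM quantified against the labelled standard and normalised to cell volume. The result is reported as free plus reversibly carbonyl-bound cysteine. Confidence is reasonably high, although it rests on the expected chemistry and not on measured recovery.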